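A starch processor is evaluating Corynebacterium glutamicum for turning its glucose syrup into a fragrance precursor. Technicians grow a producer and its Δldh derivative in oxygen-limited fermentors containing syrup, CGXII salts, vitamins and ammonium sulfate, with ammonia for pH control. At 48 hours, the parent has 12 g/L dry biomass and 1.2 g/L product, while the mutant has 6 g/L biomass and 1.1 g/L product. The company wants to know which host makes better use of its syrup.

**Question 1. Do these figures justify dropping the mutant?**

They do not. Divide titre by dry biomass at the same sampling time. The parent gives 0.10 g/g and the mutant about 0.18 g/g. Low biomass can inflate this ratio, but the absolute titres are close, so the mutant belongs on the shortlist.

It is tempting to attribute its growth to lost NAD+ regeneration. However, this medium lacks urea, and adding urea can bring a Δldh strain from about half its parent's growth to roughly equal growth.

**Question 2. What should the technicians run and measure next?**

They should grow both strains with and without 5 g/L filter-sterilised urea, in replicate, keeping the ammonium sulfate. If the mutant gets only one vessel, it should contain urea. Acid should be ready for an early pH rise. Agitation, aeration and volume must match, since zero dissolved oxygen says little about supply.

They should record ammonia delivered, residual ammonium, organic acids and amino acids. With acids in mol/L, dosed nitrogen in g/L is approximately 14 × (lactate + acetate + 2 × succinate). A strain making less acid thus receives less nitrogen. Ample ammonium does not make the test unnecessary, because urea also releases CO2, which might support NAD+ regeneration through succinate formation. Separate additions of equivalent ammonium and bicarbonate would probe these unproven explanations.

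**Question 3. How should the company make its final choice?**

It should confirm that growth and glucose uptake approach the parent's and that the product advantage survives. Both strains then enter fed-batch in that same medium and are judged on titre, yield and volumetric productivity. Any lead will probably be smaller than the ratio suggested, and succinate and acetate need remeasuring because they may rise.

Support for this rescue is narrow and covers only Δldh, so a mutant that barely produces may not merit it. This new product also calls for testing several oxygen levels.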